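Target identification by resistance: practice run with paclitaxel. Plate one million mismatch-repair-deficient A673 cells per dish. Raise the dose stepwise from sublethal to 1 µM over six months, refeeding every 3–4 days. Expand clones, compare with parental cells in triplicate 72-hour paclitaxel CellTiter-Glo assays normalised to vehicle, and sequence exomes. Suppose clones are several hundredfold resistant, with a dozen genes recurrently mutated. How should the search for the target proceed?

The obvious next step is to rank the dozen genes by recurrence and look for clustered missense changes, expecting β-tubulin. That works only if resistance arose at the target.

Here it probably arose largely through efflux. Paclitaxel is an excellent substrate for P-glycoprotein (ABCB1), and six months of escalation from sublethal doses favours progressive overexpression or amplification, which can give several hundredfold resistance without a coding mutation. Meanwhile, mismatch-repair deficiency generates recurrent passengers, and clones from one dish may share mutations by descent. Testing paclitaxel alone cannot distinguish these possibilities.

First test the clones against unrelated drugs, such as doxorubicin and etoposide, and repeat the paclitaxel curves with tariquidar. Measure ABCB1 expression and copy number. Set aside broadly resistant clones, compare independent clones with selective resistance, and validate candidate alleles in parental cells. If none remain, reselect in one step at a just-lethal dose with efflux inhibited.

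General drug resistance is the leading explanation, so the twelve genes should not be treated as target candidates until the clones pass this counterscreen.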